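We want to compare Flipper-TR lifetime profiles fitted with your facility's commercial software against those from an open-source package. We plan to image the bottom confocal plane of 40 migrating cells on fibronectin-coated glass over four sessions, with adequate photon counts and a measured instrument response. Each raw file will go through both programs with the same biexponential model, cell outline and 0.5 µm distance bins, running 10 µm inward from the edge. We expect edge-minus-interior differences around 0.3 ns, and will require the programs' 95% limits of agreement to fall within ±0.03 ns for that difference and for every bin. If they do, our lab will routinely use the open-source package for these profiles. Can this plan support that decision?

Your decision needs the comparison to isolate the software, to be tight enough for your effect, and to cover the data you will routinely analyse.

The first condition is met by using the same raw files, model, outlines and bins. Cell movement, membrane geometry at the edge and light from internal membranes may affect what a profile means biologically, but both programs receive the same photons. They might still handle the instrument response or background differently, or report differently weighted mean lifetimes. Any such difference large enough to matter would appear as disagreement, so it could not produce a false pass.

A subtler risk is that a common offset cancels in the edge-minus-interior difference, or that a discrepancy confined to the dimmer edge disappears in an average. Requiring agreement in every bin as well as in the difference covers both, and your photon counts are adequate.

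On precision, ±0.03 ns is a tenth of your expected effect. Passing requires a standard deviation of paired differences of at most about 0.015 ns, and with 40 cells each limit would then be uncertain by roughly ±0.008 ns or less. Even if cells within a session are somewhat correlated, that uncertainty is far below 0.3 ns. Neighbouring bins are also correlated, but each is judged separately with one pair of values per cell, so the sample size is not inflated.

Finally, four sessions include day-to-day variation, and you are testing the same probe, preparation and profile that you intend to use. Agreement would not prove that either program gives the true lifetime, but replacing one with the other does not require that.

So yes, the plan can support your decision. Go ahead as designed, and if the limits fall within your margin, adopt the open-source package for these profiles.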